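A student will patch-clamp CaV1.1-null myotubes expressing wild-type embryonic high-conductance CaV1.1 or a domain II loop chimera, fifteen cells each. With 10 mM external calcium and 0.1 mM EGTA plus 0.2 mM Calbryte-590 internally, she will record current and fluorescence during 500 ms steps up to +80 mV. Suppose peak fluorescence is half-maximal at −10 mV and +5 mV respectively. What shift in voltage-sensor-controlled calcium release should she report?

The fluorescence midpoints differ by 15 mV, but Calbryte reports cytosolic calcium from any source. Assigning that difference to voltage-sensor-controlled release requires calcium entry to contribute little across the rising part of both curves.

That is doubtful for the embryonic channel, which conducts strongly and opens over much the same voltage range as release. As a rough estimate, 1 nA flowing for 500 ms delivers 2.6 femtomoles of calcium, or about 50 to 130 µM total calcium in a 20 to 50 pL myotube. That is substantial beside the 300 µM of added dye and chelator, and plausibly comparable to release itself. Entering calcium may also trigger further release, which the weak EGTA buffering will do little to prevent. Long pulses let these contributions accumulate into the measured peak.

The error need not cancel between constructs. A domain II loop substitution could alter current amplitude or gating, changing the fluorescence midpoint with no change in direct coupling. Conversely, influx could conceal a larger coupling defect. An influx-dependent component of a few tens of percent could move a fitted midpoint by several millivolts or more, a sizeable part of this effect. Fluorescence persisting at +80 mV, where entry is small, would support the presence of voltage-controlled release but would not establish its midpoint.

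She should report a +15 mV shift in the chimera's total calcium transient, and leave the shift in voltage-sensor-controlled release undetermined. To measure that, she should repeat both curves with entry blocked, for example with 0.5 mM cadmium plus 0.1 mM lanthanum, confirming that the current disappears. Putting both constructs in a non-conducting pore background would avoid the blockers' own effects on gating. The difference between those midpoints is the release shift.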